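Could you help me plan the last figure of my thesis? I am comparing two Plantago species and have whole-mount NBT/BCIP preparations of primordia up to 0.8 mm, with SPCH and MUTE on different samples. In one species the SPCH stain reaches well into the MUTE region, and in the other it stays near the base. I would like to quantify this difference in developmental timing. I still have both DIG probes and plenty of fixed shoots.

First establish that the short domain really is short. NBT/BCIP can leave dispersed SPCH cells unstained above the basal zone, making SPCH and MUTE seem more separate than they are. This need not affect related species equally, so it could create your difference. The supporting evidence is slim and qualitative, which means you must check both plants directly.

Keep your probes and your separate samples, but repeat the detection with tyramide amplification. After the stringency washes, quench with hydrogen peroxide and block. Use mouse anti-DIG, peroxidase-conjugated goat anti-mouse and Alexa Fluor 488 tyramide, with washes between them, under conditions that leave sense controls empty. Give the tissue two days in ClearSee containing 1% Calcofluor White, then collect confocal stacks right to the apex.

For every epidermal cell with clustered dots, plot distance from the base divided by primordium length against primordium length divided by mature leaf length. If either species has a nondividing petiole, redo the plot without it. Build your figure on these maps, and claim a difference only if it persists.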